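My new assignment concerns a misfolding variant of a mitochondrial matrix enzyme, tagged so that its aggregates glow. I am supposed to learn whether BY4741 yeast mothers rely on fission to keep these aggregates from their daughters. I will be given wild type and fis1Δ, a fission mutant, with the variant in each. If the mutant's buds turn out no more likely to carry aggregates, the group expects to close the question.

A quick verdict that fission is unnecessary could mistake an effect of mitochondrial shape for healthy retention. In BY4741 expressing the matrix reporter mitoFluc, another fission mutant, dnm1Δ, holds aggregates mainly in nets and passes them to fewer buds. Its tubular derivative lacking the fusion gene FZO1 passes them to more buds than wild type. I have a different gene and a different cargo, so I must find out whether that pattern carries over.

I will start by imaging my enzyme with a mitochondrial marker in both strains, recording shape and aggregate position. If fis1Δ stays tubular, the original comparison stands.

If it forms nets, good retention will not close the question. My first attempt will be to add an FZO1 deletion and see whether tubules result. I will score the fraction of all buds that get any aggregate, then compare cells with matched aggregate counts.

Should I need that double mutant, I will present fis1Δ next to it and describe its result as the effect of removing both fission and fusion.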